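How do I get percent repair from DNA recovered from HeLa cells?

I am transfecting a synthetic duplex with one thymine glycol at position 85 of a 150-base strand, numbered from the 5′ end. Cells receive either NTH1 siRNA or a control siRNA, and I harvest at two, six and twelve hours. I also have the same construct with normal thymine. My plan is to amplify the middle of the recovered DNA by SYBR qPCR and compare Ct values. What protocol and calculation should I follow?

Thymine glycol only partly blocks Taq, so an amplicon that simply spans it makes wholly unrepaired DNA look several percent repaired. Your first two choices matter most for reducing that background.

1. End the test primer one nucleotide past the lesion. Its penultimate A should face position 85, and its 3′ base should face 84. Expect roughly five to six cycles of discrimination, more than when ending before or opposite the damage. The terminal pair may behave like a mismatch, though that explanation is untested.
2. Use non-proofreading Taq. A proofreading polymerase leaves only about one cycle, possibly because it trims the primer.
3. Screen endpoints opposite 86 through 83 on pure damaged and normal constructs, because the preference rests on limited sequence evidence. Select the largest gap with efficient control amplification.
4. Prevent the complementary strand from amplifying, for instance by blocking its 3′ end and leaving out the other primer's site.
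5. Lower the annealing temperature from 64 to 60 °C over ten cycles, then run thirty at 60 °C. If you need more separation, make the 3′ base a locked nucleic acid. One slows amplification, and two can nearly stop it.
6. Titrate input, starting between 1 attomole and 1 femtomole. Too little risks false positives, while too much amplifies during touchdown.
7. Include a lesion-free reference amplicon on the same molecule, and process the normal construct alongside your samples. Calculate ΔCt = Ct(test) − Ct(reference), then ΔΔCt = ΔCt(sample) − ΔCt(normal construct).
8. Assuming near-perfect doubling, calculate f = 2^(−ΔΔCt). Measure the same quantity on untreated damaged DNA to get b. Percent repair is 100 × (f − b)/(1 − b).
9. Check that known mixtures resolve your expected repair levels. Your NTH1 knockdown should lower the measured repair.

Compare conditions within a passage, since readings can move by several cycles between passages. Your answer will describe recovered synthetic DNA and may not reflect repair in chromatin.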